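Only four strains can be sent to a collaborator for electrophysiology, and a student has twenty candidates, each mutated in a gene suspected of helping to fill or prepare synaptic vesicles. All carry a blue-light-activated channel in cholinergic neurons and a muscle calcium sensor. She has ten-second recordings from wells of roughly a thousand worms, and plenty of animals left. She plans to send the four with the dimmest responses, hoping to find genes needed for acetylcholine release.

**1. Will her plan select the right strains?**

It could discard the best ones. Mutants that barely load or prime vesicles can still reach wild-type calcium peaks, probably because their muscles compensate by becoming more excitable. Their weakness emerges under prolonged drive, which ten seconds cannot capture.

**2. How should she build the shortlist?**

She should record again with about 120 seconds of continuous stimulation and at least three independent replicates, including wild type and a known priming mutant. After correcting the blue-light offset, she divides every ΔF trace by its own maximum and averages the final 30 seconds. Strains reproducibly below wild type are priorities. Because this score is untested, she should tune the window on pilot controls, lock it and check it on a new batch. Amplitude belongs in a separate column, as the score misses defects that only shrink the response.

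**3. What can she tell the collaborator about mechanism?**

She can report early fatigue, but cannot assign its cause. Loading and recycling defects can produce similar curves, so the mechanism needs independent testing.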